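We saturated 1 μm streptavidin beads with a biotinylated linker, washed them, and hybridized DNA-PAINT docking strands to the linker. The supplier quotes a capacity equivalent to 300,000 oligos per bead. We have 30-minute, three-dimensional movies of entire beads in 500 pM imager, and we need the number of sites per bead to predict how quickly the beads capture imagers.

Only reachable sites blink. Each averages n = k_on × c × t visits at concentration c over time t, here 0.9 with the origami on-rate of 10⁶ M⁻¹ s⁻¹. Thus N sites yield E ≈ Nn events.

Merge consecutive localizations and count E over each whole bead. Simulate binding and unbinding for various N, then invert the curve, checking against E/0.9. Keep that on-rate in your prediction.

Capacity never enters this derivation because it ignores access. Expect hundreds of sites, about a thousandfold fewer, although the evidence covers only one bead product.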